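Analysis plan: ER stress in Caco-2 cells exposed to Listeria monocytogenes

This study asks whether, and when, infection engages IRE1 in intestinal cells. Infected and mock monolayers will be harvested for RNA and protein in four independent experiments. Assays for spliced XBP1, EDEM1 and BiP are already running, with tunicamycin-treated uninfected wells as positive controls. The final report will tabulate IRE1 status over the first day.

The primary endpoint will be IRE1 phosphorylation. Splicing alone can mislead because cleaved XBP1 must be rejoined by RTCB, which may fall during infection, whereas phosphorylated IRE1 can activate JNK without its RNase. EDEM1 depends on spliced XBP1 and adds no independent evidence.

Harvests will occur at 1, 4, 8 and 22 hours, with phosphatase inhibitors in the lysis buffer. BiP responds too late and too nonspecifically to replace the first harvest. From phospho-Ser724 and total IRE1 immunoblots we will calculate:

Fold change = (phospho/total, infected) ÷ (phospho/total, time-matched mock).

Replicate variation will set the threshold. RTCB protein, phospho/total JNK and splicing will be measured alongside. Independent IRE1 siRNAs will test band identity and whether JNK activation requires IRE1.

Each harvest will be classified as follows:

- A reproducible phosphorylation increase means IRE1 is active, whatever splicing shows.
- An IRE1-dependent splicing increase means its RNase is active.
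- If neither rises and controls work, no activation is detectable.
- Flat splicing without phosphorylation data leaves the status undetermined.

Evidence for this uncoupling comes from Salmonella infection and varies between laboratories, so the analyst must check whether the readouts diverge with Listeria.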